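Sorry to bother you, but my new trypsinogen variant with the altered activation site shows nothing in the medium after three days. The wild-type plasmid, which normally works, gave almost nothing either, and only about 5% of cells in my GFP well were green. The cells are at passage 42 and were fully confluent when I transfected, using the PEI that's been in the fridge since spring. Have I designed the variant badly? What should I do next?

Nothing here suggests a bad design. With wild type failing and only 5% green cells, the transfection failed, so your variant hasn't been tested yet. Confluence is the likeliest cause, but I'd fix all three suspects together:

- Transfect at 70 to 80% confluence, since PEI works best on dividing cells.
- Use fresh PEI at about 3 µg per µg of DNA, and freeze the rest in aliquots.
- Thaw low-passage cells and passage them two or three times.

While those recover, compare old and fresh PEI using GFP on your current cells, plated less densely. Once over half are green at 48 hours, repeat the variant beside wild type. If only the variant is missing then, blot both lysate and medium to separate poor expression from failed secretion.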